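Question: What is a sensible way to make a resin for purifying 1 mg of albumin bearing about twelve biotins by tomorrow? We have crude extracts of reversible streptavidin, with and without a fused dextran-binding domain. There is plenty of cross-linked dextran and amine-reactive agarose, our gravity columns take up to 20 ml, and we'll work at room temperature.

Best answer: Choosing an attachment method can mean trading binder numbers for binder quality. Anchors probably consume surface, and this fusion loads sparsely enough to capture about half as much albumin per ml as amine-coupled resin. That costs you sample when the bed cannot be enlarged.

Your columns have ample room, though. You are short of time, and chemical coupling would require purifying the streptavidin first.

Use the fusion in the ordinary way, since it purifies and immobilizes itself in one step. About 5 nmol/ml times 1.5 albumins per tetramer gives 0.5 mg/ml, or 0.25 mg/ml at the half saturation that lets detached ligand rebind. Apply extract to half saturate 6 ml of dextran, wash, load your albumin for 30 minutes, wash again and elute with biotin.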